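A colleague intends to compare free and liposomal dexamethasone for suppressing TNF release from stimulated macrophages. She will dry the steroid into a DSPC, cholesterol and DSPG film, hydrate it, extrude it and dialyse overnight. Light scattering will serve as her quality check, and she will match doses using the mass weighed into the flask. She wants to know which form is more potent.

Each TNF reading will reflect the dexamethasone that actually reaches the well, after the preparation has passed through a filter and spent a night in dialysis. Light scattering cannot tell her how much that is.

There is a specific reason to look. When calcitriol is film-loaded into these same lipids, only about 2% remains after those steps, although size and charge are acceptable. Substituting DOPC for DSPC raises that to about 60%. Dexamethasone is a different drug and may behave quite differently, but an unnoticed loss would make her liposomes seem less potent than they are.

She should save a sample before extrusion and another after dialysis, dissolve both, and quantify dexamethasone by chromatography against its own standards. Percentage loading is 100 times the final concentration divided by the starting one. If it is low, a DOPC version is worth making and assaying. Empty liposomes at equal lipid doses also belong on the plate.

My recommendation is to assay a pilot batch first and match the free and liposomal doses on that measurement.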